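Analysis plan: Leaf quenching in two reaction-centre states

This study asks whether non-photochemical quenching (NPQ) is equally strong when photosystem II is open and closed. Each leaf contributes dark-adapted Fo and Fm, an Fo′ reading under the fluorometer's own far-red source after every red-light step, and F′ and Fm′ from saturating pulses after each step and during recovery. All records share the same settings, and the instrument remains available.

Calibration will precede any comparison. Switching on built-in far-red can brighten the measuring beam, and because Fo′ is so near Fo, even a slight rise would exaggerate the difference between states.

We will obtain the far-red on/off signal ratio from an inert fluorescent standard at the study settings, with a non-fluorescent blank to reveal offsets. Readings made under far-red will be divided by this ratio. Next, a constant photosystem I contribution will be removed from all values, using 30% of Fo, with 20% and 40% as sensitivity cases.

The primary outcome will be open-centre NPQ, (Fo/Fo′ − 1) × Fm/Fo, divided by closed-centre NPQ, Fm/Fm′ − 1.

Relaxation during reopening could also distort this outcome. We will therefore estimate it again as each leaf's slope of Fm/F′ − 1 against Fm/Fm′ − 1, whose paired readings are under a second apart. Only points with actinic light off and centres reopened will qualify. Disagreement between estimates, or an intercept far from Fm/Fo − 1, will prompt a review of calibration and reopening.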